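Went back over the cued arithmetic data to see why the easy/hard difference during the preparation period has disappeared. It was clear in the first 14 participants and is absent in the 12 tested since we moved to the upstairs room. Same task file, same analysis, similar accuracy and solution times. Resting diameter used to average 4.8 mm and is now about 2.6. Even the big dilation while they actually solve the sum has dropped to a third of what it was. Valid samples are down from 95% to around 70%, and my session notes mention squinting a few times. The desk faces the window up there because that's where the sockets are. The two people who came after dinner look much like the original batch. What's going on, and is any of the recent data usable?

Daylight from the window is almost certainly the cause. At 2.6 mm, strong light-driven constriction leaves little task-evoked dilation, while squinting and the sun's infrared disrupt tracking. Your two evening participants fit this, and unchanged performance suggests people are doing the task as before.

Black out the window, turn the desk away using an extension lead, and match the old lighting at eye position. Then record one person with the window covered and uncovered. Covering it should restore roughly 4.8 mm and 95% valid samples. If it doesn't, test after dark or move back downstairs.

For the recent data:

1. Keep the behavioural results from all 12.
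2. Keep the two evening participants' pupil data if they pass your usual checks.
3. Exclude the ten daytime sessions from the main pupil analysis and replace them if you can. Base the rule on lighting, baseline diameter and data loss, regardless of who shows the effect, and report that it was made after seeing the data.
4. Provide an analysis including everyone as a supplement. The daytime null says little about preparation, because an effect shrunk to a third could easily vanish in the extra noise.

Converting to percentage change or z-scores won't rescue those sessions, since rescaling enlarges the noise too. From now on, check resting diameter before starting each participant.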